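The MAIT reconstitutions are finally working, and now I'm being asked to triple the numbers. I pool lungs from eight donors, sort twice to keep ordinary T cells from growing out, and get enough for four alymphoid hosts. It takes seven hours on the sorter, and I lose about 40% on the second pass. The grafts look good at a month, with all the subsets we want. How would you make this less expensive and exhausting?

I would replace the second sort with a brief course of anti-CD4 and anti-CD8 in the hosts, add magnetic enrichment and test a smaller graft. Most of your sorter time probably goes on rejecting irrelevant cells, and recovering that 40% loss could take you from four hosts to about six. If half the dose also engrafts, you have twelve from the same donors.

1. Enrich by negative selection. After a 40/70% Percoll gradient, deplete with biotinylated antibodies against CD19, Ly6G, F4/80, Ter119, EpCAM and CD62L, which also removes naive T cells. Check the discarded fraction for MAIT cells the first time.

2. Sort once in purity mode for live, single, TCRβ+, MR1/5-OP-RU tetramer+, CD44-high cells, using a dump channel and a 6-FP control. Collect into serum-coated tubes and aim for at least 99% purity.

3. Give 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on day 2 and again on day 5 or 6, then stop. Wait until at least two weeks after transfer before using the mice. In Rag2/Il2rg knockouts given 100,000 primed lung MAIT cells, this clears conventional T cells. Although many MAIT cells express CD4 or CD8, the graft still expands with its CD4+, CD8+ and double-negative subsets largely preserved.

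4. Compare full and half cell doses in about three treated hosts each against your current grafts, as modest subset shifts are possible and smaller or unprimed grafts may respond differently. Judge absolute numbers, subsets and conventional T cells at one month and at your experimental endpoint, since a clean reanalysis cannot exclude later outgrowth.

5. If contaminants grow out or subsets shift, restore the second pass but keep the enrichment, which should still save hours.

If numbers remain limiting, expand MAIT cells in the donors. Intranasal 5-OP-RU with a TLR agonist such as CpG, followed by further ligand doses, can raise lung numbers tenfold or more in about a week. This gives the biggest saving in mice, but the cells are antigen-experienced and often MAIT17-skewed, so recheck your subsets. If priming would confound the study, B6-MAIT CAST donors have more MAIT cells naturally, although establishing the colony takes time.

Before your next harvest, try giving donors an ARTC2-blocking nanobody 15 to 30 minutes beforehand. NAD released during tissue processing can kill resident T cells through P2X7, so this may improve viable recovery.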